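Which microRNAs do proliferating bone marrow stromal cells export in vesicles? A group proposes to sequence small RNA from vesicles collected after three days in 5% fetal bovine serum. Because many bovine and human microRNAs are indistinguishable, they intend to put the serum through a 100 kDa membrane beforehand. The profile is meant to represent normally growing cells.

Reads come from serum background plus cellular output, so depletion must shrink the first without disturbing the second. Ultrafiltration cuts particles, but removes most protein and slows stem cell growth.

We therefore need more selective removal. Treating serum with 10% polyethylene glycol (PEG) 6000 overnight at 4°C, then spinning at 1,500 × g for 30 minutes, removes comparable particle numbers. At 5%, the supernatant sustains adipose stem cells.

Extending this to marrow requires unchanged cell counts and a PEG-only control showing an undisturbed profile. Given both, sequence from PEG medium; otherwise, ultracentrifuge diluted serum.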